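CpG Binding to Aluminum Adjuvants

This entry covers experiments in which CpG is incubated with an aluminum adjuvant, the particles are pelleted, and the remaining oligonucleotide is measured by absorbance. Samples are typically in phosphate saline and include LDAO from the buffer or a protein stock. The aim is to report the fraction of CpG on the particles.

1. Process aluminum-free CpG with and without your LDAO concentration. At 0.05%, LDAO can apparently precipitate CpG invisibly, even in pH 7 saline. Labs' results differ, so check yours.
2. Divide the supernatant concentration with LDAO by that without, because a detergent-containing control cannot reveal its own loss.
3. Calculate binding as 1 − (sample/control) only when that recovery is complete. Otherwise, reduce LDAO and repeat, since lost CpG distorts the estimate.
4. Suspect detergent first whenever a negatively charged adjuvant shows partial uptake, because such surfaces should repel CpG.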